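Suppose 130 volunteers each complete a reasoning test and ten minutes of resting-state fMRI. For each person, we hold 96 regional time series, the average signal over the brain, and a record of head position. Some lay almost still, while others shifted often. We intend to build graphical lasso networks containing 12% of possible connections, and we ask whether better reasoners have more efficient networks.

Each regional recording mixes local activity with brain-wide fluctuations, some caused by movement. Even after routine nuisance regression, we can write region i as xᵢ = aᵢ + bᵢg + eᵢ, where g is the global signal and eᵢ is uncorrelated with it. Thus cov(xᵢ, xⱼ) = bᵢbⱼvar(g) + cov(eᵢ, eⱼ).

Unpenalized conditioning on g removes the first term, which suggests adding g as a node. Graphical lasso, however, penalizes that node's edges too, so the equivalence is no longer guaranteed. Whether this shrinkage is the explanation is unproven, but the added node leaves relationships between motion and metrics unchanged. You can inspect whether it gains edges or alters any regional ones.

To remove the term without shrinkage, calculate bᵢ = cov(xᵢ, g)/var(g) and aᵢ = mean(xᵢ) − bᵢmean(g). Then fit graphical lasso to eᵢ = xᵢ − aᵢ − bᵢg. This reduces motion dependence, which otherwise is prominent at about 5–25% density and fades only in denser graphs.

Because g also contains neural activity, analyze a version that retains it. In both, regress efficiency on reasoning score, mean framewise displacement and mean pairwise correlation.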